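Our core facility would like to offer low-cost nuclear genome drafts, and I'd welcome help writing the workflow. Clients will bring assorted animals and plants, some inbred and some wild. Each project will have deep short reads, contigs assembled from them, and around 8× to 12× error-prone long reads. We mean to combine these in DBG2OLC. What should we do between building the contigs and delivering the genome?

DBG2OLC finds overlaps between long reads through the contigs they share, so your choice of contigs shapes the assembly. In the spider Stegodyphus dumicola, at about 9× PacBio coverage, filtering by depth and length improves total length and contiguity despite removing most contigs. How widely this applies is uncertain, but loading everything by default could shortchange your clients. Test each project.

1. Plot contig depth against length.
2. Prepare all contigs, those over 300 bp, and those over 300 bp at 0.5 to 1.5 times the long-contig depth. For heterozygous samples, also try a lower floor, since half-depth contigs can be real.
3. Assemble each set identically, with `LD 0` to recompute compressed reads. Compare total length and the contiguity statistic N50.
4. Errors can inflate both, so polish any filtered winner and the control using all quality-passed short reads. Compare BUSCO gene completeness and duplication, short-read mapping, and places where several long reads break off together.

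Deliver the unfiltered version unless filtering gains without worsening those checks. When it does, use length alone unless both filters do better.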